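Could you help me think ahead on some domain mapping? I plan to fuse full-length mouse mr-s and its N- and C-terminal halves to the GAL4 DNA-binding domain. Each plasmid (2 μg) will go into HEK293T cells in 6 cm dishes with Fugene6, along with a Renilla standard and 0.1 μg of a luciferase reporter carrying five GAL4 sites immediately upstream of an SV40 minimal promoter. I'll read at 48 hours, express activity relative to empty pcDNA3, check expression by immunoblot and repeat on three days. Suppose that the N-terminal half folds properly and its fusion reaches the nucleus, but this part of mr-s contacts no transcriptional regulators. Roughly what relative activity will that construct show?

Expect a relative activity of about 1, essentially the same as empty pcDNA3 after Renilla normalization.

The GAL4 domain will bring the N-terminal half to the five upstream sites, but a tethered protein changes transcription mainly by recruiting coactivators, corepressors or the general transcription machinery. If this half contacts none of them, the SV40 promoter will carry on at its basal rate.

Since pcDNA3 leaves those sites empty, could GAL4 binding itself shift the reading? To lower output much, it would have to obstruct the promoter, and your sites lie upstream of the elements that drive initiation, outside the polymerase's path. To raise it much, it would need an effective activation region, and the main ones in GAL4 are absent from the DNA-binding domain. Any effect of occupancy should therefore be modest beside the severalfold change that a working repressor or activator usually gives.

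As a rough estimate, individual days might fall between 0.7 and 1.4. Divide firefly by Renilla for each dish, express that relative to the same day's pcDNA3 value, and average the three experiments. With a band of the right size on the immunoblot, a value near 1 means that the N-terminal half has no regulatory activity of its own in this assay. If the full-length fusion does change output, the C-terminal half is the likely source.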